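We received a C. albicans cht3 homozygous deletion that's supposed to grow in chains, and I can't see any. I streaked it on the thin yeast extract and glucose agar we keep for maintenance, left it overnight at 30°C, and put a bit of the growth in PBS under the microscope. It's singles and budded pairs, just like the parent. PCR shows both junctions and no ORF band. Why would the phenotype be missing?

My best bet is the plate. The cht3 separation defect depends on growth conditions: the mutant forms chains and clusters in YPD broth, but can look just like its parent on nutrient-poor agar at 30°C. Your maintenance medium sounds much like Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), where that happens. Whether low nutrients, surface growth or both are responsible is unclear, so check in broth.

Dilute overnights of mutant and parent to OD600 0.1 in fresh YPD and shake at 30°C for four to five hours. Mount gently with a cut tip, without vortexing or sonicating. Add calcofluor white at about 10 µg/ml to show the septa, and score the fraction of 200 units that contain three or more cells. The phenotype may be short chains or small clusters, so counting beats a glance. If it appears, your plates may be handy whenever you need separate cells for counting, harvested straight into PBS.

If the strains still look alike, ask the sender for their exact medium, temperature and sampling time, and ideally a picture. Strain background matters too, so check that yours is the isolate they described.

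A wrong genotype is less likely, given both junctions and no ORF band, provided the ORF primers gave a band from the parent in the same run. If the sender's conditions also fail, test several colonies from the original stock, repeat the PCR with that control, and request a fresh or independent isolate. Freeze some of the original now, before further passaging.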